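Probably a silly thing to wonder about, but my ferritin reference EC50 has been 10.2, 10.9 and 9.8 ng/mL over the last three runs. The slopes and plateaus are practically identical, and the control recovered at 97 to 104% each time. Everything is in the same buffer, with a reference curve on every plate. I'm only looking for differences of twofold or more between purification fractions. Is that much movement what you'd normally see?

Yes, that's normal, and better than many ELISAs manage. Your EC50s average 10.3 ng/mL with a CV of about 5%, while 10 to 20% between runs is commonly accepted. Small differences in pipetting, temperature and incubation time easily account for it.

The steady slopes and plateaus, with control recovery of 97 to 104%, all say the assay is behaving. Your highest and lowest EC50s differ by only 1.11-fold, far below the twofold differences you care about, and reading samples against each plate's own reference cancels much of that movement anyway.

Carry on as you are. For the fractions, two or three dilutions in duplicate, such as fivefold or tenfold steps, will help put at least one in the steep part of the curve. When comparing yields, multiply concentration by fraction volume so that a large, dilute fraction isn't overlooked.

Keep logging the EC50 and control recovery. I'd only look into it if the control fell outside about 80 to 120%, the curve changed shape, or the EC50 drifted steadily in one direction, and then I'd start with a fresh reference aliquot.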